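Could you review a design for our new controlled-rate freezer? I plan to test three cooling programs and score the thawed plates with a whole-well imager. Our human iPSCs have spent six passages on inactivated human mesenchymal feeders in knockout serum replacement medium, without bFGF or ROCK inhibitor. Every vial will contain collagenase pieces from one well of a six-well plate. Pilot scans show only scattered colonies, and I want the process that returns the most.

Each colony in a scan descends from something that survived freezing and attached, so the count reflects both how many objects went into the vial and how well each fared. A well makes relatively few pieces but a great many single cells, which may also take up DMSO more evenly. In your culture system, single cells can return more colonies despite poor individual survival. Varying only the cooling program would leave you optimizing the weaker preparation.

1. Cross the three programs with two harvests, collagenase pieces and Accutase single cells. Put matched vials of both in every freezer run.
2. For single cells, wash with PBS and apply 1 ml of Accutase per well at 37°C until colonies come apart easily. Nine minutes is an unoptimized first guess.
3. Disperse gently, dilute with 4 ml of medium, strain and count. Pellet for five minutes at about 200 × g.
4. Load one harvested well per vial, using the same DMSO medium throughout.
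5. Thaw onto fresh mesenchymal feeders in triplicate, recording the fraction seeded. Leave bFGF out for the entire recovery, because on these feeders it reduces single-cell recovery as the dose rises.
6. Stain for alkaline phosphatase near day 12. Have the imager count colonies, since stained area also depends on starting piece size, and verify undifferentiated morphology by eye.
7. Divide each mean count by the fraction seeded and rank the six combinations. Repeat on another harvest day.

Support for the single-cell advantage is limited, so let your own counts establish its size. This design also changes enzyme and piece size together and cannot tell you which matters. Before adopting the winner, check recovered cells for pluripotency markers and karyotype, as dissociation can favor abnormal clones.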